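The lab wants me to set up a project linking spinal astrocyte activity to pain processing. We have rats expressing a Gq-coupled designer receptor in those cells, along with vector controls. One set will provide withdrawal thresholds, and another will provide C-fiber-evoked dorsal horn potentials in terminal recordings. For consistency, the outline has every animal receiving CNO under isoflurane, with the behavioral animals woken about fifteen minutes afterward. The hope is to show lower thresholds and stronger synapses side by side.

I doubt the outline would deliver either result. The direction of the effect appears to depend on Aβ input from touch and movement as the astrocytes become active. A motionless, anesthetized rat has little of it. I would expect depressed C-fiber potentials lasting hours, and thresholds that remain near baseline after waking and over the following days. The astrocytes would still be acting, though I couldn't infer analgesia from that depression. Uniform anesthesia would just remove the needed input from everyone.

So I have to supply that input in both halves of the project.

1. For behavior, I'll habituate the rats, take baselines, inject 3 mg/kg CNO intraperitoneally while they are awake, and free them straight away. This matters most.
2. I'll use one handling routine and log activity for at least 15 minutes.
3. I'll keep an anesthetized comparison, dosed through a preimplanted cannula and left untouched. Control-vector rats will get CNO in both conditions.
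4. I'll test at roughly 1.5, 4.5, 24 and 48 hours. Within each condition, I'll subtract the controls' mean change from the receptor group's mean change, then compare the two differences. Pilot variability will set the group sizes.
5. For recordings, I'll find a sciatic stimulus intensity that recruits only Aβ fibers. I'll pair CNO with 0.1 ms pulses at 50 Hz for five minutes, which should produce potentiation.
6. I'll also record with CNO alone, expecting depression, and with stimulation alone, which must do nothing.
7. Before interpreting any null, I'll verify expression and hypersensitivity in the awake group. At 90 minutes, c-Fos in extra rats should lean more toward Pax2-positive inhibitory neurons after anesthetized dosing.

The behavioral comparison cannot distinguish missing input from the anesthetic's own action, so the recordings must carry that argument. I can't assume light anesthesia is harmless, or that females, which may lack the depression, will respond alike. Each would need a pilot.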